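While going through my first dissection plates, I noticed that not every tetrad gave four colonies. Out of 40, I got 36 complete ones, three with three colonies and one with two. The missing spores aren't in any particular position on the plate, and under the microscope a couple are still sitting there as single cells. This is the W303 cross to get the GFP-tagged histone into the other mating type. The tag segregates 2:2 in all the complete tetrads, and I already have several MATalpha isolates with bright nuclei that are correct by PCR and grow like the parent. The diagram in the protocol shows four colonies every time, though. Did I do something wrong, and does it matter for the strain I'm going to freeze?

You did nothing wrong, and your strain is fine to freeze. You recovered 155 of 160 spores, or 97%, which is excellent for W303 and especially for a first dissection. The diagram is idealized. A few spores fail to germinate or get damaged by digestion or the needle in almost any cross.

A harmful tag would tend to cause much more death or consistently small GFP-positive colonies. You have 36 complete tetrads segregating 2:2 and isolates that grow like the parent, so there's no need to repeat anything.

For the freezer:

- Choose two or three verified MATalpha isolates from different complete tetrads, so you have independent backups, and streak each for single colonies.
- Score any other markers that differed between the parents. If ADE2 was segregating, favor an ADE2 isolate for imaging, because ade2 cells accumulate a fluorescent pigment. Otherwise, extra adenine in the medium keeps that down.
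- Check for growth on YP glycerol to exclude petites.
- Grow overnight in YPD, mix 1:1 with sterile 30% glycerol and store at -80 °C, recording the cross, tetrad and spore.

Streak a scraping from each frozen vial a few days later, and once it grows with bright nuclei, you can throw out the dissection plates.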